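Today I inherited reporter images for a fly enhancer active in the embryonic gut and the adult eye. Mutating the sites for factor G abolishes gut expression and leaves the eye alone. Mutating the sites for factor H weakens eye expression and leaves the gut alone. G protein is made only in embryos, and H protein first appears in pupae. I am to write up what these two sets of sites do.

I should compare each single mutant with wild type, tissue by tissue, using reference-normalized levels, and write it up. A double mutant would matter if the factors shared cells, because G might then be blocking repression by H, and removing both sets of sites could restore expression. These proteins never coincide, so H cannot be silencing the embryonic gut, nor G dimming the eye. I will report G sites as positive elements in the gut and H sites as positive elements in the eye, with both proteins as plausible activators.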